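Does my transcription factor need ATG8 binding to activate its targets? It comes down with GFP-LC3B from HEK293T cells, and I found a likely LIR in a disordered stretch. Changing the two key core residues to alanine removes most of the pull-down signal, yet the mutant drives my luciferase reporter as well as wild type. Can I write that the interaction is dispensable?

Not yet. A double-alanine mutant can lose LC3B while keeping other ATG8 partners that sustain function. Alongside it, build a deletion of the core and C-terminal flank, starting with −1 through +8 (the aromatic residue is 0). Compare both with wild type in pull-downs against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, normalizing to input and bait. Call a mutant binding-deficient only if every wild-type interaction drops strongly, then repeat the reporter with both. Those boundaries rest on one protein, so check that your deletion preserves abundance, turnover, localization and DNA binding.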